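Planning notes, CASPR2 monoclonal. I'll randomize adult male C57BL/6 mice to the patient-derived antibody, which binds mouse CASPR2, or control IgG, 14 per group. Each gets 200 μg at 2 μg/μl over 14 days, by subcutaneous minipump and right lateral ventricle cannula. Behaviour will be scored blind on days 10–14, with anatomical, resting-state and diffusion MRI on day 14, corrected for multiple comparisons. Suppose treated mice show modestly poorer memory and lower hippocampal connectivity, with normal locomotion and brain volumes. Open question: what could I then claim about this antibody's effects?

I could claim that this antibody, infused into the ventricle for two weeks, is sufficient to modestly impair memory and reduce hippocampal connectivity in adult male mice, without detectable changes in locomotion or brain volume.

Surgery, the cannula and the IgG load could each affect memory or imaging, but both groups share them, so they would not explain the difference. Randomization, blind scoring and correction for multiple comparisons support a causal reading, and normal locomotion argues against a motor explanation for poorer task performance. I'll report both effect sizes with confidence intervals and describe them as parallel effects, since the design does not test whether the connectivity change causes the memory deficit.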